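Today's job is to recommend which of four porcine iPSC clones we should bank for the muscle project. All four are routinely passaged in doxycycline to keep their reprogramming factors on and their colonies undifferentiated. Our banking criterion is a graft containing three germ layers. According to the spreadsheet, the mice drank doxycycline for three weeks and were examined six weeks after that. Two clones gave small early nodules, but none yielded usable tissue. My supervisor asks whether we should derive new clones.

I cannot discard anything on these records. Grafts of such cells can stay dependent on the transgenes after they take, losing around half their diameter in a week without the drug. Six weeks of withdrawal from a small nodule could make a capable clone look useless.

The banking decision needs a repeat, with at least six mice per group and uninduced controls followed equally long. I'll give 2 mg/mL doxycycline in the water from injection until each mass is close to 10 mm, welfare limits permitting. That may take around seven weeks, but the calipers will determine the switch. After changing to plain water, I'll measure every day and collect on day seven, bringing that forward if the diameter halves or drops to 5 mm. The schedule is thinly supported, so those readings matter for each clone.

I'll recommend clones whose sections show βIII-tubulin, smooth muscle actin and SOX17 in cells carrying a pig-specific marker, read together with histology. Their bank records will say that complete reprogramming remains unproven.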